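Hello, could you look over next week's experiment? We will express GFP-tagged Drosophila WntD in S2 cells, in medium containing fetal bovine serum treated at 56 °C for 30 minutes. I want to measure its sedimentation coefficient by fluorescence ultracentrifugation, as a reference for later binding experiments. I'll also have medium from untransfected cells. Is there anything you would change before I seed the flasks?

Keep your medium as planned. Heated serum matters when you need a form such as afamin-bound GFP-Wnt3a, because it supplies too little functional afamin. WntD is nonlipidated, monomeric and unaffected by afamin depletion, so it needs no special serum.

Run the harvested medium at 42,000 rpm and 20 °C, without detergent or concentration, alongside your untransfected sample to identify background fluorescence. Fit c(s), then correct to water at 20 °C using the measured viscosity and density. Use the corrected position of the WntD peak as your monomer reference.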